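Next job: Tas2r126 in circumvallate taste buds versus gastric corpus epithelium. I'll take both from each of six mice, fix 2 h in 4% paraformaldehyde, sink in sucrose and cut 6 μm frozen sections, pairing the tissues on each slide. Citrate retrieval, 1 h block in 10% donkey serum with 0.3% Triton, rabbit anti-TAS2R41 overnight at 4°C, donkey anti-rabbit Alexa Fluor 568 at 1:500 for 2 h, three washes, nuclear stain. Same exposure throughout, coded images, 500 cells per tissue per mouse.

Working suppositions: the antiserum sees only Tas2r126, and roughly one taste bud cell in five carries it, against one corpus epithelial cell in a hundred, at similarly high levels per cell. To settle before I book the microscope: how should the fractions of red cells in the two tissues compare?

Let's start with what makes a cell red. We're granting that the antiserum is specific and that positive cells are similarly bright in both tissues, so the count should follow the number of expressing cells, unless something lights up without the primary.

We have two candidates. The secondary could stick to tissue, but it is an anti-rabbit reagent on mouse sections, diluted 1:500 after a matched serum block, so we'd expect little binding. The tissue could also fluoresce by itself. That deserves more thought in the corpus, where parietal cells are plentiful and packed with mitochondria. Their fluorescence is strongest in the green, though, and a two-hour fixation with frozen sections should leave only a modest glow in the 568 channel. Bright red cells or granulocytes in the lamina propria lie outside the epithelium we're counting.

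How much background would matter? Miscalling one corpus cell in a hundred would halve our ratio, but erasing the difference would take nearly one in five looking as bright as a strongly expressing cell. That is unlikely here. A no-primary section of each tissue will let us set the threshold above the glow and protect the small gastric figure.

So we should see a much larger red fraction in the taste buds, about 20% against about 1% in corpus epithelium, or roughly twentyfold. Per mouse, that is around 100 red cells out of 500 against around five. The gastric count will bounce between animals, making the exact ratio loose, but the direction should be clear. We can book the microscope.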